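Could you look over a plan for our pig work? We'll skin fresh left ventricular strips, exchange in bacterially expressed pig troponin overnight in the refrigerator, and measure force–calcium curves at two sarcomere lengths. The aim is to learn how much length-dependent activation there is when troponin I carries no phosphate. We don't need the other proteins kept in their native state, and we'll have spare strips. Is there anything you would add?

The natural first move is to measure straight after exchange and call the strips unphosphorylated. Yet skinned heart muscle can remain substantially phosphorylated after receiving phosphate-free troponin. That hasn't been established for pig, so use your spares to find out.

Run a Phos-tag troponin I blot of the recombinant protein and of strips before exchange, after exchange and after a mock two-length protocol. Band intensities give mol Pi/mol as (1P + 2 × 2P)/(0P + 1P + 2P). If the last two samples read low, keep your plan.

If not, try lambda phosphatase just before measuring. Wash mounted strips three times in rigor buffer, then three times with 1 mM MnCl₂ replacing its EGTA. Incubate in that solution with 3,000 units/mL enzyme for an hour at room temperature, and finish with three ten-minute washes in relaxing solution. Record at both lengths and blot again to confirm removal. Since the enzyme also acts on myosin-binding protein C, report that result as the length dependence of phosphatase-treated muscle.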